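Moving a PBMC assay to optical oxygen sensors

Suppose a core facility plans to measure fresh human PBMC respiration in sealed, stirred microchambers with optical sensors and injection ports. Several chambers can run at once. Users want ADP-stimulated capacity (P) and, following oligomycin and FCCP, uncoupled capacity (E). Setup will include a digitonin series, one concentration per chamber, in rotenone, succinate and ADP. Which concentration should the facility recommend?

**What can go wrong.** It is tempting to copy the dose from the fastest chamber. However, the response of fresh PBMCs is biphasic, and limited evidence indicates that the peak dose is too strong. The error appears only when E is measured alongside P.

**Test to run.** Use the series to bracket doses, then divide a healthy sample between a candidate and a weaker dose.

1. Isolate and assay without delay, keeping the timing that users will have, because stored blood loses capacity.
2. Fill chambers at 5 million cells/mL. Most per-cell rates are underestimated at 1 million/mL.
3. Begin within 3–6 µg digitonin per million cells. This range and the patterns below are known for unfrozen PBMCs in MiR05 with 1 µg/mL oligomycin, so confirm them in your chambers and medium.
4. Inject digitonin with pyruvate and malate, and leave for about 15 minutes.
5. Inject ADP, glutamate and succinate to obtain P.
6. Inject oligomycin, then raise FCCP gradually to obtain E.
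7. Compare rates across chambers, and mark any E/P or P/E less than 0.8.

**If P is well below E.** Too little digitonin produces this pattern, possibly through incomplete permeabilization. Try a higher dose.

**If E is below P and improves at the weaker dose.** There was too much digitonin. Reduce it.

**If the rates agree but both improve at the weaker dose.** A large excess was depressing both. Reduce the dose despite the good ratio.

**If E is well below P in every chamber.** This does not prove an overdose, because oligomycin or FCCP could be responsible. First try lowering oligomycin to 50 nM at most, and check whether FCCP went past its optimum.

**If only some donors are marked.** Repeat their samples at neighboring doses, accepting that a difference may be real.

**What to recommend.** Issue the concentration that keeps both capacities high with the least separation between them.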